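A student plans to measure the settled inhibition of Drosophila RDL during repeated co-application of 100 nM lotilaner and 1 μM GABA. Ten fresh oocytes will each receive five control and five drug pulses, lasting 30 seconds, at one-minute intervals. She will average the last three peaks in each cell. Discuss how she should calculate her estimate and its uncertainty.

A good answer notes that a late summary omits anything short-lived. In microscopy, for instance, widely spaced frames miss most of the seconds-long visits that PP7 protein pays to RNA. Such an omission misleads only if the brief event belongs to the quantity being sought.

There is a brief event here. Lotilaner raises the first peak to about 130% of control, so late peaks would give the wrong sign for its initial action. However, the student wants the settled inhibition, which is stable from the second pulse through the fifth. All three of her peaks fall within that period.

She should proceed as planned, dividing each cell's average by its last control peak and expecting about 70%, or 30% inhibition. She should then report the mean and confidence interval across cells, counting ten replicates rather than thirty.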